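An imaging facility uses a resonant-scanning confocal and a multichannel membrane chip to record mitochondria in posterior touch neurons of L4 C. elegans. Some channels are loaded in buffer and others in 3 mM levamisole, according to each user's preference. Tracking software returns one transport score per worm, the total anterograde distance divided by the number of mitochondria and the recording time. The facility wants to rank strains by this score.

A quick ranking would credit strains with differences caused by their loading solution. To see why, suppose that M of N mitochondria move, each spending an average share q of the recording time T traveling anterogradely at speed v. Their total distance is about MqvT. Dividing by NT gives

score ≈ f × q × v, where f = M/N.

Levamisole roughly doubles f, even under a membrane, but reduces v to about three quarters. If q stayed constant, the score would change by 2 × 0.75 = 1.5. Transport would appear half again as strong although the moving organelles had slowed. Because q may also change, this is no correction factor.

It follows that f and v must be reported separately for each worm, and strains ranked only under identical immobilization, preferably without drug.

These rough sizes have a narrow basis, so measure them locally. Image one strain with chip alone, drug alone and both, fixing stage, pressure, region, duration and threshold. Comparing both against chip alone isolates the drug, while comparing both against drug alone isolates the mounting.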